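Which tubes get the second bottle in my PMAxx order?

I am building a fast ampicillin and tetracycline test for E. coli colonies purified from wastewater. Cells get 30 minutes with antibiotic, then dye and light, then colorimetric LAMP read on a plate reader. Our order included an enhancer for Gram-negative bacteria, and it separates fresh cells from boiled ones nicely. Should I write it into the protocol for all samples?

Decide separately for each antibiotic, starting from PMAxx alone for ampicillin and PMAxx with 1× enhancer for tetracycline. Enhancer can erase a resistant strain's signal after ampicillin, possibly because stressed walls let dye through. Fresh versus boiled cells cannot show you that. Tetracycline presumably leaves membranes intact, so without enhancer susceptible cells can pass as resistant.

This advice has a small evidence base, so check it on strains of known resistance and susceptibility:

1. Prepare each at roughly 10^7 CFU/mL, with and without 16 µg/mL ampicillin or 8 µg/mL tetracycline, for 30 minutes at 37°C.
2. Try no dye, 25 µM dye, and dye plus enhancer, allowing ten dark minutes and ten illuminated minutes on ice. Keep your boiled control.
3. Convert absorbances to (sample − blank)/(no-template control − blank). Score anything over the similarly scaled no-template mean plus two standard deviations as positive.
4. Use the condition where exposed resistant cells match live cells and susceptible cells go negative.

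Always rerun those exposed strains beside your unknowns, and report "indeterminate" if either fails. Validate against broth microdilution before trusting the calls.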